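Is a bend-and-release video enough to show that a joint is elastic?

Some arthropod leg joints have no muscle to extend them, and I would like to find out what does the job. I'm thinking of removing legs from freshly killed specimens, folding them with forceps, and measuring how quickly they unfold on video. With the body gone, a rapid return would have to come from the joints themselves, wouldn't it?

**Best answer**

Testing a detached leg is the usual shortcut, and its flaw is that removing the body need not remove the hemolymph in the leg. Folding may pressurize that fluid, which could then unfold the leg for you.

Both the centipede Lithobius forficatus and a Spirostreptus millipede would pass your test. Take away the millipede's coxa, though, and straightening goes from a fraction of a second to several seconds, probably because fluid escapes. Its isolated joints don't extend at all, while the centipede's remain quick.

Keep your specimens in 1× PBS and film a few similar bends with the leg attached, then detached, then without its coxa. After that comes the essential step, whatever your species. Cut out one joint by going through the middle of the segments on either side, and leave both ends open so that pressure cannot develop.

Now fold it and let go. If it stays folded, don't call it elastic, however good the earlier videos look. If it snaps back, call it elastic, then cut the membrane from the ventral side to the dorsal hinge and retest to learn whether the recoil depends on it.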